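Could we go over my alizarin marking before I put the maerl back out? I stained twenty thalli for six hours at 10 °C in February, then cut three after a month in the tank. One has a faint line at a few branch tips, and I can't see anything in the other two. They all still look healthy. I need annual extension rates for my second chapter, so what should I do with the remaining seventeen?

I'd restain before putting them out, as one faint mark in three is too little to risk a year on. Most likely they calcified too slowly during six cold hours to take up much dye. A month of winter growth may also leave the line too close to the surface to distinguish, and an off-centre cut can miss it.

- First, grind a few more tips from the cut thalli lengthwise to the midline and check them under epifluorescence with green excitation. Avoid acid or decalcification. If most show a line, deploy as they are.
- Otherwise, restain in Alizarin Red S at about 0.25 g/l of seawater for 24 to 48 hours, with aeration, normal lighting and pH near 8.1. Try two thalli first.
- Give those a few weeks to grow, then snap off several tips to check before treating the other fifteen. Waiting for spring growth should improve uptake.
- If marking is still poor, pilot calcein, which you read by fluorescence.

Count growth from the final staining date, measure from the outermost line, and deploy promptly for a full twelve months. Stain extra thalli if you can to cover losses, and measure five to ten tips on each, treating the thallus as your replicate.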